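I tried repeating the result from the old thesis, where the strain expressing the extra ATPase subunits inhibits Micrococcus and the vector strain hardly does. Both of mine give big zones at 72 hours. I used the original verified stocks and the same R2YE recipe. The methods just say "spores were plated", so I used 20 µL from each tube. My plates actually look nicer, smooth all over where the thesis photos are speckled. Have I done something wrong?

Probably not. My best bet is that you plated far more spores than the student did. Speckled plates suggest separate colonies, whereas yours are confluent. Crowding can itself switch on antibiotic production, probably through starvation, so your vector strain may be short of energy even without the ATPase. Large zones are also insensitive to further increases.

This density effect doesn't hold everywhere, so test it in your strains, along with timing:

- Titre both stocks, since 20 µL from each may contain very different numbers of viable spores.
- Spread matched tenfold steps, from about 100 to a million CFU per plate, on one batch of R2YE (no added phosphate, 20 mL per 9 cm dish). Include your present inoculum. Look first for a difference at about 1,000 per plate.
- Assay triplicates at 36, 48, 72 and 96 hours, taking plugs from similarly covered areas and keeping the Micrococcus inoculum constant.
- Photograph the plates to find which density matches the thesis.

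If the difference appears only on sparse plates, the effect depends on density. If it appears only early, the extra subunits probably bring production forward. Repeat under conditions that keep the control's zones small.

Also check whether your plates contain a selection antibiotic, because thiostrepton or apramycin can inhibit Micrococcus and give both strains big zones. Uninoculated agar from the same batch, assayed identically, will tell you within a day or two.

Should the strains match under every condition, compare extracts of mycelium and agar by LC-MS, since similar zones can hide large differences in individual compounds. Also confirm that the construct is still present and expressed, and look in the student's notebooks for the original plating details.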